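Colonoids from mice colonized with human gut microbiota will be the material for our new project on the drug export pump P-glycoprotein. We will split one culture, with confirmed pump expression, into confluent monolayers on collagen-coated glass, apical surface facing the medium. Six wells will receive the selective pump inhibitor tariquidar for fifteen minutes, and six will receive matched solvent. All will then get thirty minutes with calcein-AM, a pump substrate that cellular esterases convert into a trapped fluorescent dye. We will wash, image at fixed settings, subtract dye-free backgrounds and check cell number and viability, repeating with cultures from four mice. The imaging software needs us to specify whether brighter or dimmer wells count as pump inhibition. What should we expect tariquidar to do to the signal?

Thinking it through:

The camera will record green fluorescence from calcein held inside the cells. What sets that amount? Calcein-AM is essentially nonfluorescent and diffuses into the membrane, where P-glycoprotein can expel it before it reaches the cytosolic esterases. Whatever escapes the pump is cleaved and trapped. Blocking the pump therefore lets more precursor reach the esterases, and more dye accumulates over the thirty minutes.

That depends on a working pump that the drug can reach. Is that safe to assume here? Expression is confirmed, and P-glycoprotein sits on the apical membrane, which faces the medium, so both compounds have direct access. The human microbiota does not change the fact that these cells make the mouse pump, but tariquidar inhibits that too. It binds tightly and its effect persists, so fifteen minutes of pretreatment is reasonable.

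Could another transporter spoil the comparison? Colonic cells have MRP-family pumps that can export calcein and its precursor. Those should operate in both sets of wells, since they come from one split culture. They might shrink the difference, but they give me no reason to expect a reversal. Tariquidar can also inhibit BCRP at higher concentrations, but calcein-AM is a poor substrate for that pump.

What if brightness changes for reasons unrelated to transport? Fewer cells or leaky membranes would dim a well, and the cell counts and viability checks would reveal that. Solvent effects are matched, background is subtracted, and fixed settings keep intensities comparable. Repeating across four mice will show whether the response belongs to just one culture. None of these possibilities gives me a reason to change the design.

I expect tariquidar to increase intracellular fluorescence relative to solvent, and I am very confident of the direction, although the size will depend on how active the pump is. Go ahead as planned and set the software to count brighter wells as pump inhibition.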